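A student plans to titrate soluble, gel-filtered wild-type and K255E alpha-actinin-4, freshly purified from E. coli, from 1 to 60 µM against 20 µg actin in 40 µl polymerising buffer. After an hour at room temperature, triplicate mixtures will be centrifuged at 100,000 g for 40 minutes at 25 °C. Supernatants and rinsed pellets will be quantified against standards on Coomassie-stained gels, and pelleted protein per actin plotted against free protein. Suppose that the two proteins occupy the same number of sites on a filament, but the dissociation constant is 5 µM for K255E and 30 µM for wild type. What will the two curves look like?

Let's put the amounts on the board first. Our 20 µg of actin in 40 µl is about 12 µM, nearly all of it polymerised. Binding will deplete free alpha-actinin at the low end, but we measure the supernatant and plot free protein, so that is accounted for. Each curve should follow bound = Bmax × free/(Kd + free).

Could one variant aggregate and pellet by itself, imitating tighter binding? Both proteins are fresh, soluble and gel-filtered, and they wait only an hour at room temperature. At 5 µM free protein, we predict 50% occupancy for K255E and 14% for wild type. Even with just one site per four actin subunits, that gap is about 1 µM of protein, so roughly a sixth of the input would have to aggregate in one preparation alone to match it. That is unlikely.

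We might also carry over unbound protein, since a 200 kDa dimer sediments somewhat in such a short liquid column. Rinsing should remove most of that loose material, and the remainder should be similar for both variants. It could lift the top ends of the curves, which no-actin tubes would let us correct, but it would not reverse their order.

So we expect two hyperbolas heading towards the same plateau, with K255E starting about six times as steeply and staying above wild type throughout. K255E reaches half saturation at 5 µM free protein and wild type at 30 µM, where K255E is already 86% saturated. Our highest input leaves roughly 50 to 58 µM free, depending on the number of sites, giving about 91% and 65% saturation. K255E will therefore look nearly flat, while wild type will still be climbing at about seven tenths of its height. They will not meet within this range, and that remaining gap does not mean that wild type has fewer sites.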